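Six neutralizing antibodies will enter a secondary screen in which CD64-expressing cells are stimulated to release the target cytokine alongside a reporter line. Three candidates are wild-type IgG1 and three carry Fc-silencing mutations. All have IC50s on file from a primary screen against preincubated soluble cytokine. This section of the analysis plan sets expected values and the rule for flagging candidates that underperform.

Expected IC50s will equal the soluble value for wild-type candidates and ten times that value for silenced candidates, with 5-20 times considered ordinary. Ongoing secretion next to responding cells seems to make neutralization harder, and attachment to CD64 restores wild-type potency only to about baseline. A common cutoff would thus penalize good binders for their Fc. Candidates will be flagged when they reproducibly exceed their format's expectation by more than threefold. Because these allowances have little supporting evidence, flagged candidates will be compared on a shared Fc before any is dropped.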